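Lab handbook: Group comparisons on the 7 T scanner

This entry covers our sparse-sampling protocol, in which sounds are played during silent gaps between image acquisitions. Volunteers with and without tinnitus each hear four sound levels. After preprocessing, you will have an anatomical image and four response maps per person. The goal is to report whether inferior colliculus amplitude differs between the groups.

Most people first trace the nucleus and average its hottest voxels. Tracing can affect patients disproportionately, so check further.

1. Make blind tracings and a common template mask, because the outline seems to matter most.
2. In both, select the top 10% per condition and as one fixed set, to separate selection from outline.
3. Compare traced-minus-template amplitudes between groups, since lost significance cannot establish unequal effects.
4. Claim only differences whose direction and rough size survive both outlines. Label others method-dependent, because evidence is scant and neither outline is known to be truer.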